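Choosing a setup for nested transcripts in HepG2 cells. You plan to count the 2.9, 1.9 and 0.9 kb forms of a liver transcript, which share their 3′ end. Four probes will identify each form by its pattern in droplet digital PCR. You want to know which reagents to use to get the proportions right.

Make cDNA with SuperScript IV and a lone gene-specific primer downstream of all targets, then partition it at under 20% positive droplets. Use DNase-treated RNA with integrity above 9. This keeps enough linkage to tell liver transcript forms apart, though no direct comparison supports it. Hexamer priming separates regions and four-target one-step reactions can miss them, inflating the short forms.

Success varies by laboratory, so check a nearly intact synthetic long form against electrophoresis. If Poisson-corrected integrity is far lower, reassess the standard, change priming or workflow, and repeat. If it agrees, run your samples.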